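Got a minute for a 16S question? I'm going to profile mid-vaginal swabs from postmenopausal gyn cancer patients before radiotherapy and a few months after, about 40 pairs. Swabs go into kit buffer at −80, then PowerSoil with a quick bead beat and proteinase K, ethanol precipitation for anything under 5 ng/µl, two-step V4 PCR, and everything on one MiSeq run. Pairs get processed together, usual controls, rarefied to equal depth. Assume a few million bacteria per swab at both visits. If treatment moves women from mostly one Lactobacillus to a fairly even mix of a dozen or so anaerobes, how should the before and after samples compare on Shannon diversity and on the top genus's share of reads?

Going from one dominant organism to a dozen fairly even ones should raise Shannon diversity sharply and cut the top genus's share.

The thing that could mimic that is contaminating DNA from swabs, kits or PCR reagents, which makes sparse samples look diverse. For it to matter, the bacterial input would have to be close to background, especially after treatment. You have a few million cells at both visits, against a background of very roughly hundreds to thousands of 16S copies per extraction. Even with substantial extraction losses, that should be around 1% of reads or less. Pairs processed together also share that background, and your controls will show it. It could add a few rare taxa, but would barely move either measure.

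So the straightforward expectation holds. Using natural logs, Shannon should rise from roughly 0–0.7 to about 2–2.5, while the top genus falls from around 90% Lactobacillus to roughly 10–25% for the leading anaerobe. With 40 pairs, both changes should be unmistakable.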